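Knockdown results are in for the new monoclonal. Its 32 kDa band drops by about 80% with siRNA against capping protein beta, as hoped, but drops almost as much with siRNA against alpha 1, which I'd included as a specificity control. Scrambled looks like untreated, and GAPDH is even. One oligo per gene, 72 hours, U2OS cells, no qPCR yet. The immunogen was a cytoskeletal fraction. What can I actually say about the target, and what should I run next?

You can say that the band depends on both capping protein subunits, which fits capping protein but doesn't identify the subunit. Alpha and beta form an obligate heterodimer, and depleting either destabilizes the other, so alpha 1 wasn't an independent specificity control. Size won't settle it either, as beta runs near 30 to 32 kDa and alpha only slightly higher. Beta is plausible, but alpha remains a real candidate. Less likely, the antibody needs both, since partners that overlap on a blot may reassociate as SDS is removed.

I'd run these in order:

1. Express GFP-tagged beta, alpha 1 and alpha 2 separately, and blot with your monoclonal and anti-GFP. The tag moves each subunit to about 60 kDa, so whichever fusion your antibody detects identifies the target. Separately expressed bacterial subunits work too, even if insoluble. Include an equimolar mix of untagged alpha and beta beside the same amounts of each alone, using your original gel conditions to preserve any overlap.
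2. Probe your existing knockdown lysates with validated alpha and beta antibodies. Both subunits should fall in both knockdowns. Use a long 12% gel to see which one your band comigrates with.
3. Repeat with a second oligo per gene and qPCR for CAPZB, CAPZA1 and CAPZA2. Loss of only the targeted transcript supports partner destabilization over off-target silencing.

If only the mix reacts, confirm partner dependence by ELISA on dimer versus single subunits, and by overlaying each blotted subunit with its soluble partner before probing. If neither the subunits nor the dimer reacts despite good expression, try immunoprecipitation and mass spectrometry to look for another protein that depends on capping protein. A native pulldown will recover both subunits, so it cannot distinguish alpha from beta.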